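Dear Tomas,

How could a creature of habit be mistaken for an explorer? Let someone learn which of two options pays, reverse the rewards, and score every lower-valued choice as exploration. The longer they stick with their old favourite, the more exploratory they seem.

A chromosome can be misjudged similarly. Hi-C sequencing detects DNA contacts, and using all its reads to count chromosomes overestimates the inactive X, possibly because folding alters contact recovery. Each number contains a contribution that its label leaves out.

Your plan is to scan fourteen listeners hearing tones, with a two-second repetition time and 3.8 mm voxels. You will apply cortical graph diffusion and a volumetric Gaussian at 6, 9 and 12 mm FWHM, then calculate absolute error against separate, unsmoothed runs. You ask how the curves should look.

I expect diffusion to show less error wherever blur is penalised. Your label is anatomical accuracy, and the omitted contribution, your equivalent of habit or folding, is weak averaging. Coarse cortex is poorly connected, so diffusion pools fewer voxels at every matched width. Three wins could simply repeat one confound.

Change the horizontal axis. Smooth many unit-variance white noise volumes on each listener's grid and graph, and plot error against median gray matter N, where N = 1/output variance. Add no smoothing and narrower Gaussians that match diffusion's N, checking residual variance in the scans. If the curves merge, averaging is explanation enough. If diffusion stays lower, you have support for anatomy.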